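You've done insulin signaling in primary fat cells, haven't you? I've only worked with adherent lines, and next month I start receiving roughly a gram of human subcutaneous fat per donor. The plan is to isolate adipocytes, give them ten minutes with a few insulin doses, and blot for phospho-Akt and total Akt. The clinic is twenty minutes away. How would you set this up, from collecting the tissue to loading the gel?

I haven't done bench work myself, but the main adjustment is that these cells float and break easily, so use plastic tubes and wide-bore tips. Carry the tissue in Medium 199 at room temperature and start within an hour.

Mince finely and digest in 3 mL Krebs-Ringer-HEPES containing 5 mM glucose, 3% BSA, 200 nM adenosine and 1 mg/mL type I collagenase. Shake gently at 37°C for 30 to 60 minutes. Filter through 250 µm mesh and wash three times by flotation, withdrawing buffer from underneath. Wash into 0.1% BSA, because excess albumin distorts the gel near Akt.

Expect a few hundred microliters of packed cells. Dispense 50 µL into 450 µL buffer per tube, swirling between aliquots, and rest for 30 minutes at 37°C. Give 0, 0.1, 1, 10 or 100 nM insulin for ten minutes, staggering the starts. With low yields, keep 0, 1 and 100.

Remove the buffer, rinse quickly without BSA, and add 100 µL cold RIPA with protease and phosphatase inhibitors. Vortex, leave on ice for 20 minutes, and spin at 14,000 g for 15 minutes at 4°C. Collect beneath the fat and spin again.

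Run a BCA assay, heat in Laemmli buffer and load 10 to 20 µg, keeping each donor on one gel. Block with BSA and normalize phospho-Ser473 to total Akt.

Albumin can persist despite washing, inflating BCA readings and sometimes binding antibodies, so test both antibodies on a lane of BSA alone. If it gives a band, or albumin dominates your lysates, try omitting BSA from digestion onward, after checking that the cells still respond to insulin without it.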